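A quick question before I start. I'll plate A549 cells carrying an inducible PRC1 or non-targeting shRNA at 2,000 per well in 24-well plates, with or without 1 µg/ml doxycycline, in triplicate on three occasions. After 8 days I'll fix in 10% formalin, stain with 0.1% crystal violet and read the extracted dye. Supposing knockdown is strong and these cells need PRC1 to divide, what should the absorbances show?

Let's start with the dye, which reports how much cellular material remains attached. A549 cells double roughly once a day, so our 2,000 cells can grow to a few hundred thousand in eight days, approaching confluence. Cells that need PRC1 may manage a division or two while the protein is depleted, and will then fail cytokinesis.

We should consider that those cells can become large and multinucleate, each binding more dye than a normal cell. To hide the effect, though, they would need to make up for a shortfall in number of roughly tenfold or more. Some enlargement is likely, but arrest and death should keep it well short of that. Absorbance will just understate the fall in cell number.

We should also ask whether doxycycline itself slows growth. At 1 µg/ml it can affect mitochondrial translation and trim growth modestly, but it would have to be severely inhibitory to mimic a division block. That is unlikely, and our non-targeting line with and without doxycycline measures its contribution directly.

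So we expect high absorbance in both non-targeting conditions and in the uninduced PRC1 line, and much lower absorbance in the PRC1 line with doxycycline, though still above blank. After blank subtraction, the ratio of treated to untreated wells should be near one, or slightly below, for the non-targeting line and far below one for the PRC1 line. Refreshing the medium and doxycycline every two to three days will keep induction steady.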